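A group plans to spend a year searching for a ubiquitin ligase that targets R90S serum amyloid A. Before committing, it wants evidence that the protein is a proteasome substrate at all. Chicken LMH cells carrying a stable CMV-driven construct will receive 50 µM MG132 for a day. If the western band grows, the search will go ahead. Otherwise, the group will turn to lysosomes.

This rule could cancel a sound project. Under these conditions the transgene's mRNA declines despite its constitutive promoter, and the protein is depleted from cells and medium alike. Having less message to translate explains at least part of the depletion, although why the message declines remains open. A proteasome substrate could thus give a fainter band and send the group down the wrong pathway.

The decision needs transcript measurements alongside the blot. For each treatment and its vehicle control, quantify transgene mRNA by RT-qPCR on DNase-treated RNA, count viable cells and probe for polyubiquitin. Band intensity is informative when the message is steady, the cells are healthy and the proteasome is inhibited.

Where the message falls, first try 1–10 µM for 2–8 hours and repeat those measurements, since gentler exposure may not preserve it. Use lysates, because secreted protein may be undetectable so early.

If no condition qualifies, run a short chase with and without inhibitor, accounting for secretion. Commit to the ligase search if inhibition slows the protein's destruction.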